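Wildlife surveys are meant to establish which plots an animal occupies. Observers record calls, droppings and food stores, but sometimes judge old droppings fresh or misplace a distant call. If any one record proves presence, occupancy comes out too high. Any rule that accepts one positive among several tests collects the errors of them all.

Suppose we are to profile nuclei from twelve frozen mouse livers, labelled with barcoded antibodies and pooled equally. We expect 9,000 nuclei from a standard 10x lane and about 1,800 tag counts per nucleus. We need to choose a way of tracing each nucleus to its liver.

Each single nucleus is a plot searched for a second occupant, with eleven foreign tags as possible false traces. Mistakes would inflate doublets and waste nuclei. With lipid-tagged cells, HTODemux and GMM-Demux can make more such mistakes as sequencing deepens. For antibody-tagged nuclei this is only a suspicion, so test it.

1. Start with demux_tags or deMULTIplex2.
2. Estimate doublets at 0.8% per 1,000 nuclei. Multiply by 11/12 for those that tags can reveal, giving about 6.6%.
3. Downsample tag reads to several levels from 0.1% to 50%, three times each. Run your caller and HTODemux on the same barcodes at every level and at full depth.
4. Reject a caller whose doublet fraction climbs past expectation.
5. Check the one you keep for too few doublets and excess unassigned nuclei.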